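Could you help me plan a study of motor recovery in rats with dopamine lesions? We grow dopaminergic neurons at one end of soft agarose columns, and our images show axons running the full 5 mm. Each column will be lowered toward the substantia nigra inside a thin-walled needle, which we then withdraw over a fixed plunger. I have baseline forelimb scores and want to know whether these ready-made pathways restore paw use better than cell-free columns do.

Your comparison depends on the pathways arriving intact. Brain can enter the descending needle and crush them lengthwise, so poor recovery could reflect delivery alone.

In both groups, cover the loaded needle with sterile, close-fitting polymer tubing, heat-sealed at the tip and slit three times through the seal. At full depth, clamp the needle and pull the tubing upward until it tears open. Only then withdraw over the fixed plunger.

Evidence for this sheath is limited and qualitative, so confirm full-length axons in a few immediately collected brains before starting behavioural work.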